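How much does a solo performance tell me? I've been reading about Cas12a, an enzyme that uses a guide RNA to find a DNA target. Unrelated DNA slows the search, probably by detaining the enzyme at near matches, and the best guide in clean buffer may lose its lead.

Then there are the yeast experiments in which two transporters seem not to move ATP into an organelle after growth on a fatty acid, although they appear active after growth on ethanol. A fatty acid derivative probably ties them up. Both look like cases of limited capacity being spent on something else.

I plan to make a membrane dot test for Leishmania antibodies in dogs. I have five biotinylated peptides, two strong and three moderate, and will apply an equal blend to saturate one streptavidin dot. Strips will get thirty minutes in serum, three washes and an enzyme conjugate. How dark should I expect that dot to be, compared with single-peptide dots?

Five occupants will split one site, so I shouldn't count on their solo results adding up. The dot is my limited capacity, and any peptide a dog doesn't recognise wastes it, much as decoys waste enzyme time. I suspect a paler dot than the dog's best single one, with weak responders missed.

That is the typical outcome in mixed ELISA wells, even with excess antigen, probably because antibodies lose their second handhold. Strong peptides cope better than moderate ones. But small pools behave differently from lab to lab, and I don't know about membranes.

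I'll run the same sera on blended and individual dots, set the blend's own cutoff from negative dogs, and divide each blended signal by that serum's highest individual signal, examining weak reactors separately. If positives disappear, I'll test the two strong peptides together or give all five their own dots.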